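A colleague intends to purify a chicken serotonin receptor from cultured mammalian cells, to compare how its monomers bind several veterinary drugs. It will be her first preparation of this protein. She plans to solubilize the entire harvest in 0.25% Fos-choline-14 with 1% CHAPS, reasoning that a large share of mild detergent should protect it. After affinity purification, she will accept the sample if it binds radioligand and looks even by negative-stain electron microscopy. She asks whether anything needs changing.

Both acceptance checks could be passed by a sample with hardly any monomer. With human MT1 from Pichia, her mixture, followed by 0.5% CHAPS during purification, yields oligomers or aggregates that look reasonably even under the microscope. Oligomers can also bind ligand. Dropping CHAPS entirely is no cure for MT1, as Fos-choline-14 then gives inactive monomers, perhaps by removing lipids the receptor needs. What works for that receptor is a small dose of CHAPS, 0.1%.

Whether a chicken receptor from mammalian cells responds likewise is worth a small pilot. She should begin with 0.25% Fos-choline-14 and 0.1% CHAPS for solubilization, moving to 0.1% of both for affinity purification and an added size-exclusion step. Beside it, using the same membranes and Fos-choline-14 levels, she should run a CHAPS-free sample and her original mixture, lowering its CHAPS to 0.5% after extraction. Each needs cholesteryl hemisuccinate throughout, at about a tenth of the detergent mass.

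She should assay binding specifically in the monomer fractions, trying different detergents if all are inactive. The main harvest stays frozen until she can commit it to the condition recovering the most active monomer.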